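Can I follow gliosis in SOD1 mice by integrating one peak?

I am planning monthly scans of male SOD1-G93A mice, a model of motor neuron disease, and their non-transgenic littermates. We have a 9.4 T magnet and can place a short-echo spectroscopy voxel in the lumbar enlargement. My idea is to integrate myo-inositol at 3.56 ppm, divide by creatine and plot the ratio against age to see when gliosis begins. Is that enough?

Integrating that peak and calling it myo-inositol is common practice, but the area also includes glycine, which is plentiful in mouse lumbar cord. In females at the peak of experimental autoimmune encephalomyelitis, fitted glycine increases by roughly 30%, while myo-inositol mostly fails to fit and might increase as well. You cannot assume that this carries over to males or SOD1 disease, so check your own spectra.

Use a 14 ms echo time and put both metabolites in your basis set. At each age, fit both genotypes with and without glycine. Compare residuals and examine the correlation between the two estimates, since a good-looking fit does not guarantee separation. Count rejected estimates per group, using a fit standard deviation above 15% as a provisional cutoff. Missing myo-inositol values do not indicate stability.

Plot glycine separately only if it improves the fit and is reliable and separable in both groups. Otherwise, or if you stick with integration, label the curve glycine plus myo-inositol. Date the onset of gliosis by staining cords at selected ages.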